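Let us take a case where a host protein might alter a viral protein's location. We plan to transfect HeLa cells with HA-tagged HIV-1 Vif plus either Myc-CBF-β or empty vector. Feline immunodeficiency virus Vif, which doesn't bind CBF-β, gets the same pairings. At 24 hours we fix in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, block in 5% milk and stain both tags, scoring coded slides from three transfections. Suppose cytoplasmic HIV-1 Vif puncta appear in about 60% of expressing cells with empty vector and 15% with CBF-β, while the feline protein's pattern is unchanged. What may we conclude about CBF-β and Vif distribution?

Paraformaldehyde cross-links proteins to their neighbours, holding them approximately in place before Triton opens the membranes to antibodies. The HA stain then shows us where Vif lies, and the Myc stain identifies cells expressing the added CBF-β. Could this processing create or erase the puncta we are counting? Fixation can alter fine detail, but all our slides receive the same treatment, so an artefact would have to act on HIV-1 Vif differently when CBF-β is added, strongly enough to produce a fourfold difference, while leaving the feline pattern unchanged. We have no reason to expect that, and coding the slides protects us from biased scoring.

We may therefore conclude that CBF-β co-expression makes HIV-1 Vif less punctate in HeLa cells, lowering the share of expressing cells with cytoplasmic puncta from about 60% to 15%. The unchanged feline Vif argues against a general effect of expressing a second protein, and fits the interpretation that CBF-β alters the distribution of HIV-1 Vif by binding to it.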